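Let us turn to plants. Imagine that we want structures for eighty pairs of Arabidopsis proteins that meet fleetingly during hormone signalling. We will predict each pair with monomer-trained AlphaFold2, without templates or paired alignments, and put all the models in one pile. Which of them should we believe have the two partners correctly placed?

Across pooled transient heterodimers predicted this way, interface energy distinguishes near-native poses from wrong ones better than pTM or interface pLDDT, which are roughly level. So relax every model in Rosetta with backbone and side chains tethered to their starting coordinates. Then run InterfaceAnalyzer with REF15 and rank by cross-interface binding energy, most negative first. Labs differ in what they find, so compare the scores on 20–30 similar solved complexes that you model yourselves. Unless a simpler score is clearly as good there, let energy choose the plant models.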